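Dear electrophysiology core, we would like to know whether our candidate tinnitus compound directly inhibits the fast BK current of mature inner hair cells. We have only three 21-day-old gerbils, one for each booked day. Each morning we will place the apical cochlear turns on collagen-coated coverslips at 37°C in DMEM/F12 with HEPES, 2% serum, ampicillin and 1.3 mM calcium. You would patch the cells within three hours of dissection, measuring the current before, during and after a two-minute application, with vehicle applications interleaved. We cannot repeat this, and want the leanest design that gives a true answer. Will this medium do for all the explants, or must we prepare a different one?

With only three animals, the medium would need replacing if it could remove the BK current or leave a lasting change in its drug sensitivity. The tissue itself is suitable. Gerbil inner hair cells acquire the fast current around hearing onset, near the end of the second postnatal week, so it should be well established at 21 days, including in the apex.

The antibiotic deserves a look, because aminoglycosides such as streptomycin enter and damage hair cells. Ampicillin is a beta-lactam and does not share that liability. Calcium at 1.3 mM is appropriate for the perilymph-like fluid around the basolateral membrane, and HEPES provides buffering during handling. Mature hair cells do deteriorate in culture, but three hours is within the usual working window for acute tissue, and leaves little time for serum or the collagen substrate to remodel channel expression.

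Serum protein could bind a lipophilic compound and reduce its free concentration. However, this is the holding medium, and ordinary patching takes place under perfusion with defined extracellular saline. That exchange also washes away phenol red, amino acids and other soluble constituents before the baseline is recorded. There is no good reason to expect them to mask an acute block afterwards.

The comparison is also well protected. Each cell supplies its own baseline, washout helps separate inhibition from rundown, and interleaved vehicle applications expose solvent and flow artefacts. A two-minute application leaves little scope for changes in expression, while the fast BK current in these cells depends relatively little on calcium entry, making inhibition through calcium channels an unlikely explanation. Splitting three animals between media would weaken replication without testing any credible threat.

Use this medium for all the explants on all three days, and run the recordings as planned. I am confident that it is suitable for this short holding period, and there is no need to prepare another.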